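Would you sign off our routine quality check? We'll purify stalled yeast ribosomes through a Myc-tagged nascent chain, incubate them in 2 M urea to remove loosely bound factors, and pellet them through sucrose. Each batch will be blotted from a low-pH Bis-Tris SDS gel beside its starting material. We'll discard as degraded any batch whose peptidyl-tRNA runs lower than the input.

This check equates matching height with intactness, although only one of the two samples has been through the wash. An earlier treatment can affect migration even after SDS, so an undamaged molecule may fail to match its own reference.

Peptidyl-tRNA can do just this after intermediate urea concentrations, running faster for reasons that remain unknown. The evidence is from one protein system, so for yeast complexes, especially after pelleting, it is only a suspicion. If it holds, you would throw away good batches.

Change the criterion before you begin. The urea shift needs the attached tRNA, whereas a truncated protein stays short without it. Digest portions of both input and washed material with RNase A, and run them next to the undigested pair. If the digested chains are level, don't reject the batch as proteolysed, but check that the lowered band still runs well above the free chain and close to the input's peptidyl-tRNA, since lost or degraded tRNA would also give level digests. If they still differ, rule out incomplete digestion and gel distortion before blaming proteolysis.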